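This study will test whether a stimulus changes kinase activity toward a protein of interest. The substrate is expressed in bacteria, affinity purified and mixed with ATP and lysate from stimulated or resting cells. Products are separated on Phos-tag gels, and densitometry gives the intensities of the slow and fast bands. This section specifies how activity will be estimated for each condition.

We will score only the increase over a measured baseline: f(end) − f(zero), where f = slow/(slow + fast) and zero is a complete reaction stopped immediately. Bacteria can phosphorylate substrates that lack a kinase domain, so an endpoint alone may credit the lysate with phosphate it never added. Because the frequency of this is unknown, every batch will be checked. Any batch with a phosphatase-sensitive slow band will be treated with alkaline phosphatase, repurified to remove that enzyme and rechecked before use. Whatever shift survives will count toward the baseline.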